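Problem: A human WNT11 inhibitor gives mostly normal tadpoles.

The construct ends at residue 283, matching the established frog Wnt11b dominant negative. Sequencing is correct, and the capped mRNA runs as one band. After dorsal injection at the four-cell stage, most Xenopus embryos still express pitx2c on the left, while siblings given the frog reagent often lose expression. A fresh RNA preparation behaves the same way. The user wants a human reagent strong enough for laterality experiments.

Likely cause: Residue 283 was inherited from an alignment, and a good endpoint in one ortholog can be poor in another. Human WNT11 ending there accumulates poorly despite its native ending and conserved cysteine. Ending at 271 removes that cysteine but gives roughly wild-type abundance and stronger inhibition. The equivalent shortening weakens frog Wnt11b, so trimming is no general rule.

Remedy: Compare endpoints before spending more clutches on this construct.

1. Make a version that stops after residue 271, plus other neighbors if practical, and retain 283 for comparison. Exclude C-terminal tags and vector-encoded residues, as even a short foreign tail can nearly eliminate activity.

2. Give sibling groups the same mRNA dose of each truncation, full-length WNT11 or the frog inhibitor.

3. Run a western blot against an epitope present in every protein being compared. Calculate relative abundance as (truncation band / its loading control) / (full-length band / its loading control). Do not select on dimerization, which weak constructs also retain.

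4. Tally left, right, bilateral and absent pitx2c after dorsal injection. Keep the construct that combines good abundance with increased absent expression. Mainly bilateral expression suggests excess active ligand. Gastrulation defects and a reduced β-catenin reporter signal cannot decide the matter, because active and inhibitory forms cause both.

5. Look for reduced nodal1 in the left-right organizer. Inject plasmid for this step, since later, lower expression helps preserve the tissue. Add a wild-type rescue if possible.

6. Size subsequent experiments from each construct's pilot frequency, allowing more embryos for 283.

Limits: Few endpoints have been characterized, so 271 may not be optimal, and it can still trail the frog reagent when delivered as plasmid. A faint band suggests instability, but degradation and secretion require their own assays.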